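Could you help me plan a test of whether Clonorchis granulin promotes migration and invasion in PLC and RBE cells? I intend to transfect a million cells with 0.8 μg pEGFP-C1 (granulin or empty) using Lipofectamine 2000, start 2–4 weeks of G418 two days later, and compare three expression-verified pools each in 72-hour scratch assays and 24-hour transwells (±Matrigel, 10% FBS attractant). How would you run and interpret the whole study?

The gap between transfection and assay is what stands out. Lipofectamine and plasmid can kill or stress cells, which could mimic altered motility, but that injury fades within days. You will assay recovered populations weeks later, and both arms share the reagent, DNA dose, EGFP and selection. It should not distort your comparison, so go ahead.

Set the G418 dose with a kill curve for each line, and select until untransfected cells are dead. Derive the three pools from independent transfections, verify the full-length fusion in lysate and conditioned medium, and use matched passages.

For scratches, wound equally confluent monolayers in low serum and image fixed positions at 0, 24, 48 and 72 hours. Count cells in parallel, since division contributes to closure over three days, and use a tolerated mitomycin C pretreatment if growth differs.

For transwells, seed roughly 50,000 viable cells in serum-free medium on 8 µm inserts, with or without Matrigel, above 10% FBS. At 24 hours, swab the upper surface, fix, stain and count blinded fields. Average technical replicates, and analyse each line with the pool as the unit (n = 3).

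Faster closure together with more cells crossing uncoated inserts supports increased migration. More cells crossing Matrigel supports increased invasion, and a higher coated-to-uncoated ratio indicates an effect beyond motility alone. Agreement across pools and both lines would show that granulin expression promotes these behaviours in culture.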